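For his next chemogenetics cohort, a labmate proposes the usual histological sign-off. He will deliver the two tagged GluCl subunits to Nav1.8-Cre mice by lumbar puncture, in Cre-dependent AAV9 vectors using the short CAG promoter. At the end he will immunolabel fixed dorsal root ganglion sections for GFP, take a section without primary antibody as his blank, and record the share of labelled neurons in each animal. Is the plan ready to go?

It needs a better control and a second way to count. With this delivery system, neurons can carry working channels while their tags barely show in fixed sections. He could therefore record a successful injection as a poor one. The short promoter might limit protein production, or the signal might simply be obscured, but neither idea has been confirmed.

Omitting the primary antibody misses any background that the primary itself contributes. He needs fully stained ganglia from uninjected mice, photographed at the same settings. Plotting each neuron's brightness will show whether labelled cells stand apart and whether the tally survives small threshold changes. Meanwhile, neighbouring sections should stay RNase-free.

Those spares allow RNAscope for tag mRNA, which is countable here, though no gain in accuracy is established. He would apply the eGFP probe and accept neurons more than two standard deviations above the mean of negative-probe sections. Injected Cre-negative littermates, scored alike, will measure leak with either technique. Approve the plan with these additions: antibodies if the labelled cells stand clear, and RNAscope if they do not.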